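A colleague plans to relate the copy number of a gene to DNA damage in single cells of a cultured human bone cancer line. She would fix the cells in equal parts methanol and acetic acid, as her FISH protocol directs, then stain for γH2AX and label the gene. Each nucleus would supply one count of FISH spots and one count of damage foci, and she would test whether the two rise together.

The order needs changing. Expect this fixative, used before staining, to remove most γH2AX foci, probably by extracting histones, so that damaged nuclei look healthy. She should fix in cold methanol alone, complete the primary and secondary incubations, and then apply the acid mixture. Finished staining needs no crosslinker and largely retains its counts, at some cost to contrast and colocalization in damaged cells. Because laboratories report differing results, she should run her antibody through both orders alongside a methanol-only control. I recommend going ahead with the acid moved after staining.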